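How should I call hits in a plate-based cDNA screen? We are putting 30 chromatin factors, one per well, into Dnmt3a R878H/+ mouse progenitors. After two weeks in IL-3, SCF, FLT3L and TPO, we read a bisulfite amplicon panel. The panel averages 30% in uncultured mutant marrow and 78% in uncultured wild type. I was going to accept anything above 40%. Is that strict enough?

Put replicate empty-vector wells on every plate, harvest them with the candidates, and call hits against those wells. R878H is dominant negative, but heterozygous cells still have some DNMT3A activity, and their hypomethylated regions partly fill in during expansion. The likely explanation is that cytokine culture sustains high DNMT3A expression. An inert cDNA could therefore clear your cutoff.

For planning, suppose that culture closes a quarter to a half of your 48-point gap. Negative wells would then read 42–54%, and the whole plate might pass. That range is only a guess, and the drift itself rests on limited evidence, so run an empty-vector pilot for the full two weeks.

Score each factor as (well − C)/(78 − C), where C is the plate's measured control mean, and test it against the scatter among replicates, allowing for 30 comparisons. Until you have the pilot, choose replication assuming that even a complete rescue adds just 24 points. Include wild-type DNMT3A wells to show what a strong hit looks like.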